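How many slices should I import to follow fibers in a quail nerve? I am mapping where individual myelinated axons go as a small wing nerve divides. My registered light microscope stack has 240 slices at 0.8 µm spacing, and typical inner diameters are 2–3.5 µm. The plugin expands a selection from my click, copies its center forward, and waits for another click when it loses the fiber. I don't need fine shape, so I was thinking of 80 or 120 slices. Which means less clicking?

Importing all 240 should mean the least clicking. In fibers narrower than about 4 µm, minor bends, shape changes and registration errors easily throw the copied center outside the interior. Wider gaps increase those misses enough to outweigh having fewer slices. Expect roughly a third more corrections with 120 slices and approaching half more with 80. Those are loose guides that may differ for your plugin. To check, follow the same representative fibers through one short segment at all three spacings, and count clicks for the whole segment rather than per slice.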